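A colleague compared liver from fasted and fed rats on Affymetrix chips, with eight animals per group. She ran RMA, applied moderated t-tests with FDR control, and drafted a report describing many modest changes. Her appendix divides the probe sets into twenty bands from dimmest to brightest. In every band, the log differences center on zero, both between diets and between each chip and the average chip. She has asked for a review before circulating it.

Her analysis can stand. A long list of small effects deserves suspicion when the bulk of genes drifts away from zero at certain intensities, as can happen after RMA if regulation is mainly one-sided. In that event, one subtracts per-chip lowess curves fitted to a common set of rank-stable genes and tests again. Her appendix, however, amounts to a set of M-versus-A plots in table form, and it shows no drift at any brightness. Further normalization would gain her little. She should circulate the report with its present gene list.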